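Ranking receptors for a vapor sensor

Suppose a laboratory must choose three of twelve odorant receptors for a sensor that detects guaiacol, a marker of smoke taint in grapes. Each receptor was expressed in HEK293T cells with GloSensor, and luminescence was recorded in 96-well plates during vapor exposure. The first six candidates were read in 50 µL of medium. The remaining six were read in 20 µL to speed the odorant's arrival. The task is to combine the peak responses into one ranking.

A pooled ranking could discard the best receptors, because the second group was measured at a disadvantage. Although vapor has less liquid to cross at 20 µL, expect a peak only about a third as high as at 50 µL. Drying, osmotic stress and loss of reporter substrate are possible causes.

Measure the candidates again under common conditions.

1. Load the cells for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent.
2. Leave exactly 50 µL in every well, including controls. This step matters most to the ranking.
3. Equilibrate for 20 minutes in the reader, then give all candidates the same vapor exposure.
4. At each time point, subtract the signal of unstimulated wells expressing the same receptor.
5. Rank the peak differences across at least three independent experiments.

Do not rescue the old values by tripling them. The size of the loss is known for very few receptors and may vary between setups. To learn how much it affected this screen, run a candidate at both volumes on one plate.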